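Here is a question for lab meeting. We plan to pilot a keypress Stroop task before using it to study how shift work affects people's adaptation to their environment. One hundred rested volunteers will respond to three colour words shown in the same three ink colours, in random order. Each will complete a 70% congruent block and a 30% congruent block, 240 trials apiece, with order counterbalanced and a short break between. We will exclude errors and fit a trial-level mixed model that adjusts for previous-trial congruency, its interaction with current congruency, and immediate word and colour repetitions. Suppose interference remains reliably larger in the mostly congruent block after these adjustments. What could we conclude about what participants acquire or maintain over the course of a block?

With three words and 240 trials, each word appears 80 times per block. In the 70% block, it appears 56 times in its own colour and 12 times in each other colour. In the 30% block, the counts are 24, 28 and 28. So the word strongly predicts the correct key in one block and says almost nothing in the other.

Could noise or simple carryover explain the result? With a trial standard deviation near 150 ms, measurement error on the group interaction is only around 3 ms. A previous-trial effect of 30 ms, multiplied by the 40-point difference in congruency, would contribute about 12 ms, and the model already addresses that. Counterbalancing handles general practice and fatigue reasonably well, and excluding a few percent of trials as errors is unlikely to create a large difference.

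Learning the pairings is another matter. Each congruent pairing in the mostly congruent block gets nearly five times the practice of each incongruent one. Yet a frequent pairing is also more likely to be the most recent one. Would someone who remembered only their last response to each word show the same pattern? That response matches the required one with probability 0.70 on congruent trials and 0.15 on incongruent trials in the mostly congruent block, a gap of 0.55. In the other block, the gap is minus 0.05. If a match saved 30 ms, for illustration, the blocks would differ in interference by 18 ms with no practice effect at all. Words return about every three trials, so adjusting for the preceding trial catches only a third of these episodes.

The real matching benefit cannot be calculated from the design. Evidence on whether it explains the entire block difference is mixed, so it has to be estimated in these volunteers.

I would not conclude that participants build up associations or maintain a control setting, and I am confident the planned model cannot show either. I would refit it with a predictor marking whether the current response matches the one from that word's last appearance, at any lag. Only a block interaction surviving that adjustment would give me reason to look for something longer lasting.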